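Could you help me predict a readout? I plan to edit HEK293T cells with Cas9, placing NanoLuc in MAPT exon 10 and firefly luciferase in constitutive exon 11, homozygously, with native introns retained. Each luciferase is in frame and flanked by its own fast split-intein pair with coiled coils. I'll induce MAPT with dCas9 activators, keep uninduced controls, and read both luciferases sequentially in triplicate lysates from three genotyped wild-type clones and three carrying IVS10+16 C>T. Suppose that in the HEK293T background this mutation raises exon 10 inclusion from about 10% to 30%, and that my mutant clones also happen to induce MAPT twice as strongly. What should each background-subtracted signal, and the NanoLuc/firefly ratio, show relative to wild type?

Firefly is made from essentially every translated MAPT transcript, so it reports total expression. NanoLuc is made only when exon 10 is included, so it reports expression multiplied by the inclusion fraction.

Could the insertions distort what you are measuring? At the protein level, the fast inteins excise each luciferase and rejoin tau, so the reporters do not remain fused to particular isoforms. The RNA does retain the inserts, and lengthening exon 10 could shift its baseline inclusion. However, the native splice sites and introns remain, including the stem-loop at the 5′ splice site that +16 C>T destabilises, and both genotypes carry identical inserts. To hide the mutation's effect, they would have to override that regulation or push the exon to nearly complete inclusion or skipping. A modest shared shift would preserve the comparison, so your assumed fractions are a reasonable basis for prediction.

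Twice the transcript gives twice the firefly, while three times the inclusion on twice the transcript gives six times the NanoLuc. Dividing one by the other cancels induction strength. The enzymes differ in brightness, so normalise the ratio to wild type. Uninduced cells should give low signals and correspondingly noisy ratios.

Relative to induced wild type, expect **firefly about 2-fold, NanoLuc about 6-fold and NanoLuc/firefly about 3-fold**, with the ratio reflecting the rise in exon 10 inclusion.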